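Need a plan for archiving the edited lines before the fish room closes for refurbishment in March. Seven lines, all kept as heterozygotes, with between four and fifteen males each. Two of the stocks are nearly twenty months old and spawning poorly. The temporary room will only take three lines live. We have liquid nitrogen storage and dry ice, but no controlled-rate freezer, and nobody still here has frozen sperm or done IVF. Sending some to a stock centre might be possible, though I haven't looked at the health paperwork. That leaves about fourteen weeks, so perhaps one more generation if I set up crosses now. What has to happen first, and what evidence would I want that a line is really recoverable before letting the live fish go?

Outcross all seven lines this week, starting with the two old stocks and using young wild-type females. Offspring are your insurance while you learn to freeze sperm.

1. This week, also contact ZIRC or EZRC about health paperwork and lead times, and ask nearby facilities about training or temporary tanks. Start conditioning females for IVF.
2. In weeks 1 to 4, practise on wild types, getting fresh-sperm IVF working before freezing. ZIRC's published protocol uses powdered dry ice, so you need no controlled-rate freezer.
3. In weeks 4 to 8, freeze from genotyped males, aiming for 10 to 20 vials per line over two sessions. Rest males two to three weeks between collections. For old males that give nothing, use dissected testes once offspring are secure.
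4. By week 10, thaw a vial from every batch and do IVF, leaving time to repeat failures.

I'd call a line recoverable when one thawed vial gives at least fifty normal, feeding larvae, about half carry the sequence-confirmed allele, and at least eight vials remain, split between two dewars. Include a fresh-sperm control so that poor eggs don't condemn a good batch.

Give the three live places to any lines failing that test, then to those you need soonest. Don't count on the new generation supplying sperm by March, as the males may barely be mature.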